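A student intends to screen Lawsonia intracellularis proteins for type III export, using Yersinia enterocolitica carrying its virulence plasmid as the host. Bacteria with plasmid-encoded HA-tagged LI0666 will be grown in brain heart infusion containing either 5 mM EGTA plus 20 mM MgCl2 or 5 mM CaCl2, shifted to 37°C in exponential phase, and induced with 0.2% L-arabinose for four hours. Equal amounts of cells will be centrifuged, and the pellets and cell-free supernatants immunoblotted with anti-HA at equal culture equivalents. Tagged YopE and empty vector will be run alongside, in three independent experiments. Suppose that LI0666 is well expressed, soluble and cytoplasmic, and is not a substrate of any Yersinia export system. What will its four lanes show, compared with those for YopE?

Let's draw four lanes for each protein: pellet and supernatant with EGTA, then pellet and supernatant with calcium. At 37°C, chelating calcium opens the Ysc type III system, while 5 mM calcium keeps it essentially shut. Arabinose drives expression in both media, so we expect tagged protein in both pellets.

Could lysis put LI0666 in the supernatant anyway? Calcium depletion restricts the growth of Yersinia carrying the virulence plasmid, but growth restriction is not rupture, and the 20 mM magnesium helps stabilise the outer membrane against chelation. We are also loading equal culture equivalents, so the supernatant is not enriched relative to the pellet. If roughly 1% of cells broke, we would get roughly 1% of the pellet signal. A band resembling real secretion would need a substantial share of the culture to lyse, which is unlikely in four hours with a soluble protein and ordinary centrifugation. Reprobing for a cytoplasmic protein such as DnaK would identify any trace seen on a long exposure.

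So we expect LI0666 to give a strong band in both pellets and no appreciable band in either supernatant. YopE should appear in both pellets and strongly in the EGTA supernatant, with little or none in the calcium supernatant, and its EGTA pellet band may be weaker because of export. The empty vector should give no specific HA band. The decisive comparison is the EGTA supernatant, where YopE is present and LI0666 is absent.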